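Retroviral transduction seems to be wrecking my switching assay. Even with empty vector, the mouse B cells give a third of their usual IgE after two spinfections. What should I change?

My best bet is that the spinfections are costing the cells divisions, and IgE suffers most because it needs more divisions than IgG1. I'd go to a single, gentler spin.

Activate the cells for 24 hours with anti-CD40 and IL-4, then spin at about 800 g for 60 to 90 minutes in a centrifuge prewarmed to 32°C, with 4 µg/mL polybrene. Supplement the viral supernatant with your stimuli and 50 µM 2-mercaptoethanol. Replace it within two to four hours with warm, complete stimulation medium, and read on days four and five.

These are the causes I'd consider, in order:

- Polybrene and repeated handling slow proliferation. If one spin still hurts, try 2 µg/mL polybrene or use RetroNectin-coated plates without it.
- Spent packaging medium inhibits the cells or dilutes their IL-4. Collect virus in fresh B cell medium, use the least that transduces adequately, and keep IL-4 at your usual concentration throughout, typically 10 to 25 ng/mL.
- The cells stay crowded after spinning, which suppresses IgE. Replate at your normal density, or around 1 to 2 × 10^5 per mL.
- If you transduce in serum-free medium, the cells lose the glucocorticoids in FBS that support IgE switching. Two six-hour gaps can lower IgE while barely changing IgG1, though shorter ones may matter less. Check by keeping your usual FBS in during transduction, or try 100 ng/mL corticosterone during those steps if they must be serum-free.

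To separate these, label with CellTrace Violet and compare untouched cells, a mock spin with polybrene, a mock spin with polybrene and virus-free packaging supernatant, and empty vector given once or twice. Match the densities afterward, and look for the step where IgE drops. Normal IgE within each division means the cells are just behind, so an extra day should help. Less IgE at the same division points toward IL-4, the supernatant or missing serum. If only the virus wells suffer, titrate the virus down.

Should the supernatant remain a problem, bind the virus to RetroNectin and remove the liquid before adding cells. Some residual loss is workable if you compare constructs with empty vector in matched reporter-positive gates. For intracellular IgE staining, fix with formaldehyde before permeabilizing so that you retain GFP.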